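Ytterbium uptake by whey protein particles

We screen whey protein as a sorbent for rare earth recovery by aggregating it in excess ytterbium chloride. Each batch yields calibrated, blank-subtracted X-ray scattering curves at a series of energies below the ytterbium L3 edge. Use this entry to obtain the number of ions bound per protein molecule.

1. Describe each particle as intermixed protein·Ybₓ, free YbCl₃ and water. Salt gathered inside particles outlasts blank subtraction, and omitting it can exaggerate binding by an order of magnitude.

2. Fit the nonresonant, cross and resonant terms simultaneously, writing ytterbium density as x times the complex's number density plus the salt's. This gives unbound metal its own place.

3. Quote x alone, because only that metal belongs to the protein.

4. Verify it by measuring metal and protein in washed pellets. The fitted division is not unique, and its use beyond peptides is unproven.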